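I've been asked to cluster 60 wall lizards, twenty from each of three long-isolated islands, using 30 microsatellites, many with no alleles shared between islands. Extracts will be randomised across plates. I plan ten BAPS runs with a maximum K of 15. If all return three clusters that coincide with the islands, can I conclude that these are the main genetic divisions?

Plate effects could mimic geography, but randomising the extracts deals with that.

I would be trusting agreement among searches that begin alike, which can conceal a common blind spot. In BAPS, the ceiling limits how finely the sample is first split. Among a thousand or more individuals, a small, barely distinct group can get buried at that stage, and recovering it may take a ceiling in the hundreds.

My sample is at the other extreme. It is small, each island supplies a third of it, and many loci separate the islands outright. Moving a lizard in with its own kind brings a large gain in score, so the search has a clear route to these groups.

I'll run the ten replicates at 15 and keep the best partition. If it follows the islands, I'll report them as the three main genetic groups.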